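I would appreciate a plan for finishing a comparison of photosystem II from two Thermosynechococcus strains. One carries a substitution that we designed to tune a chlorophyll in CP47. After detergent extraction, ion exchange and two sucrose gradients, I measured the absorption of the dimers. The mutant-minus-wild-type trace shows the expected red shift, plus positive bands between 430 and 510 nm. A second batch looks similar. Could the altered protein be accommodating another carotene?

The natural first move is to send both samples for pigment HPLC, but extraction pools integral carotene with any that is loosely associated with the complex or its detergent. Extra loose carotene in the mutant would give both a higher count and your positive bands. Your second batch cannot settle this either, because a strain may consistently carry more through purification. Desalting is unlikely to remove it.

What you need to learn is whether the bands persist through further purification of both strains.

Begin by recording each current sample against its matched blank, at an absorbance of about 0.8 at 680 nm. Dilute the rest twofold in sucrose-free buffer. A recipe used for photosystem I is 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside, but keep the mild buffer in which your dimers are known to be stable. Harsher detergent could strip genuine cofactors.

Run the samples side by side on new 10–30% sucrose gradients in that buffer. A starting condition is 12 hours at 240,000 × g in a swinging-bucket rotor. Collect both dimer bands and repeat the measurements.

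Divide each baseline-corrected spectrum by its area over 550–750 nm and multiply by its chlorophyll count per monomer, using the same count for a pure shift. Subtract wild type from mutant at each stage and plot the two differences together.

Loss of the blue bands with an unchanged red shift identifies loose carotenoid. Partial loss calls for another gradient to look for a plateau, while an altered red signal suggests damage or free chlorophyll. Only stable bands larger than the scatter among wild-type preparations support your idea, and that is the time for HPLC on the repurified dimers.

This check rests on little evidence, all from photosystem I, so let your overlays decide how many gradients are enough. Show both stages if a weakly held carotene would itself interest you.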